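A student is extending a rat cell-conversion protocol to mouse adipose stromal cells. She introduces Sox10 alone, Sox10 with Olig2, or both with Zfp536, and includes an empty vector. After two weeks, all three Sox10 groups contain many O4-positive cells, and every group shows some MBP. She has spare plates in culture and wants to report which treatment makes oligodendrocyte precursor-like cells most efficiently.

**Question 1. Do these stains show that Sox10 is sufficient?**

No. In rat adipose stromal cells, Sox10 induces O4 and proliferation while cells remain flat and incompletely converted. MBP, MOG, CNPase and O1 are detectable even without treatment. Her own controls disqualify O4 and MBP for ranking.

**Question 2. What should she measure, and when?**

She should try myelin-associated glycoprotein (MAG), which starting rat cells lack and converting cells express unusually early. Converted rat cells first appear at three to four weeks, so she should fix at about four and six weeks. After thresholding on empty-vector wells, she should image whole wells and calculate 100 × MAG-positive cells with small somata and branched processes / intact nuclei, comparing each treatment with Sox10 alone.

**Question 3. Can she assume this works in mice?**

No. The evidence is from rat cells in one laboratory. She must confirm that neither control widely expresses MAG and keep later plates to establish timing. Myelin protein zero and periaxin stains will help exclude Schwann cells, which also express MAG.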